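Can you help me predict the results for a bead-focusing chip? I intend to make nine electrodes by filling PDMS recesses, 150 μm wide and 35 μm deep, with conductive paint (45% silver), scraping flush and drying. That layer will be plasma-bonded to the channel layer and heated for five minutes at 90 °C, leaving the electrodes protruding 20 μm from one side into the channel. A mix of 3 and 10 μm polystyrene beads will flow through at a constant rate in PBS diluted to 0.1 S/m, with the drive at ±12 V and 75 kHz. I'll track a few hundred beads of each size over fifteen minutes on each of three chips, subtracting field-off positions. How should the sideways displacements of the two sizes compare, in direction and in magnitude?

Let's start with the sign of the force. Polystyrene conducts mainly along its surface, giving these beads effective conductivities of roughly 0.001 S/m or less, far below the buffer's 0.1 S/m. At 75 kHz conductivity governs the response, so both sizes have a Clausius–Mossotti factor near −0.5 and are repelled from the strong field at the electrode edges.

For magnitude, we have a force proportional to radius cubed and a drag proportional to radius. Sideways speed therefore scales with radius squared, and (10/3)² is about 11. That applies at the same position, though. The large beads soon move into weaker gradients, so their final displacement advantage will be smaller.

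Now we should ask whether dried silver paint survives, since silver reacts in chloride and the binder could loosen. To change our comparison, the electrodes would have to lose most of their field or shed enough debris to disturb the flow within fifteen minutes. Each half-cycle lasts under 7 μs, so much of the current simply charges the interface, and any silver chloride formation is largely reversed. The brief 90 °C bake should help dry the paint. Some tarnishing is plausible, but wholesale failure is unlikely with a balanced drive, and a weakening field would act on both sizes. Comparing early and late tracks would reveal it.

We might also worry about heating and the flow it drives. At this conductivity and voltage, a rough estimate is a rise of a few degrees, perhaps ten locally. The resulting stirring could blur the small beads' slight shift, but is unlikely to rival the push on the large ones.

So we expect both sizes to move away from the electrode wall, with the 10 μm beads moving several times farther, up to about elevenfold for similar starting positions. The 3 μm beads should stay close to their field-off paths.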